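Western blots with the antibody 6E10 are meant to measure amyloid assemblies in mouse brain, including one of 56 kDa. Yet mice making human tau and no human amyloid can give an almost identical band, possibly from tau itself. Counting by size can credit the expected molecule with another's signal.

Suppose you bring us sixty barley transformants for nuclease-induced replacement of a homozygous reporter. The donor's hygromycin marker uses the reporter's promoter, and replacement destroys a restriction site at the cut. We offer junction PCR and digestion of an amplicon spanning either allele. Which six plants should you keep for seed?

Here too, a band's size cannot reveal its origin. Because the donor carries that promoter, it can recombine into a perfect junction and integrate elsewhere. Add mutations or changes confined to leaves, and a half-cut amplicon with a correct junction often promises a heterozygote that never appears among the offspring.

We recommend keeping fully resistant plants with any junction first, even an oversized one, which can mean true targeting with end joining on that side. Losing both sites probably marks the strong, early cutting that yields heritable replacement, though the evidence is thin. Include a starting-line digest that cuts completely, and give half-cut plants only spare places. Self your six, and search twelve offspring of each for plants that retain the junction but lack the original allele.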